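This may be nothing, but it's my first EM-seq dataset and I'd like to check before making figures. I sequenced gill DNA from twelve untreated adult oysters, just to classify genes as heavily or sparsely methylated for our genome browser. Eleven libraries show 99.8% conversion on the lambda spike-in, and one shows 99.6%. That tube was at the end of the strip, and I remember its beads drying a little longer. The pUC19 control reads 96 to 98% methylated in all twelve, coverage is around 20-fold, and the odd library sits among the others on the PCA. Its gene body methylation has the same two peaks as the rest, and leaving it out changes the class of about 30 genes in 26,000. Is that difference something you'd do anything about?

No, I'd keep all twelve libraries and go ahead with the figures. Conversion of 99.6% is good for EM-seq. It means a false methylation background of about 0.4% rather than 0.2%, which is tiny beside the gap between sparsely and heavily methylated oyster genes. Your pUC19 values are normal, and the PCA and matching peaks show that the library behaves like the others, whether or not the bead drying had any effect.

The 30 genes are about 0.1% of the total and probably sit near your cutoff, where dropping any library would move a few. For the browser, it's useful to show each gene's methylation percentage alongside its class so that users can recognise borderline calls. In the methods, just report lambda conversion of 99.6 to 99.8% and pUC19 methylation of 96 to 98%.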